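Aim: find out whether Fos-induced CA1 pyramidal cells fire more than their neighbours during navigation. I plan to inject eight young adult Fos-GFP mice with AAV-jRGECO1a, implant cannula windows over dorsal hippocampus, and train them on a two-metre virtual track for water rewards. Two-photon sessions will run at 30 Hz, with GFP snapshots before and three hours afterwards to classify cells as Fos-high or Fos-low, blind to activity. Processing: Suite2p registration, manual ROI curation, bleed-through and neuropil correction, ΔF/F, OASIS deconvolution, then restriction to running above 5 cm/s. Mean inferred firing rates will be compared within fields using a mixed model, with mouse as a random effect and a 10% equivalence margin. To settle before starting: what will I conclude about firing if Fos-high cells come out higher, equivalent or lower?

Between a spike and an inferred rate lie calcium entry, indicator binding and deconvolution, so I need to ask whether that conversion is the same in both groups. GFP leaking into the red channel could distort baseline fluorescence, but bleed-through correction addresses that. Neuropil correction handles surrounding signals, and comparing running periods within fields largely matches behaviour and imaging conditions.

What remains is that many spikes never reach the final number. In CA1, jRGECO1a often misses isolated spikes while responding disproportionately to bursts. A cell that groups its spikes into bursts can therefore appear more active than a neighbour firing equally often. OASIS cannot recover undetected spikes, and it does not know how much fluorescence each cell produces per spike.

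If those errors were unrelated to Fos, they would largely cancel. However, calcium entry drives Fos induction, so selecting Fos-high cells may select for bursting, plateau potentials or more calcium per spike. The bias could also run backwards, since sustained firing can raise the estimated baseline and large transients can saturate the indicator. Either effect could plausibly exceed the 10% margin, and the mixed model cannot separate it from a real rate difference.

I would therefore read a higher result as greater calcium activity during running, consistent with more spikes, more bursting or larger signals per spike. An equivalent result would mean similar inferred activity, without establishing firing rates within 10%. A lower result would mean less detected activity, without proving fewer spikes. To make a claim about firing, I would add one step: targeted juxtacellular recording during imaging in a subset of Fos-high and Fos-low cells, using a preparation with electrode access, to test whether the conversion matches comfortably within your margin. I am confident that all three outcomes risk misleading without that calibration, though unsure how large the bias is. Until then, I would report the comparison as calcium activity.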